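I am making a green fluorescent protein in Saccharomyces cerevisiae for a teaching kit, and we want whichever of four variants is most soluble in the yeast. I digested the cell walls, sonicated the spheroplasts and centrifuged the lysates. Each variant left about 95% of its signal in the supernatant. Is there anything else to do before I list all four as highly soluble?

For now, list them only as extractable by sonication. Fluorescent proteins can stay bright in aggregates, which sonication may break up enough to escape pelleting. Extraction with mild detergent alone is reported to reflect solubility better. That experience comes from E. coli and B-PER, and even there labs see mixed results, so you must validate it in yeast.

1. Prepare matched replicate spheroplasts for each variant, mEGFP, an empty vector and ideally a known aggregator.
2. Split each preparation. Sonicate one half, and gently rock the other in a mild detergent reagent suitable for yeast.
3. Reserve some total lysate, then spin above 20,000 × g for 10 minutes.
4. Resuspend pellets to the supernatant volume and measure blank-corrected fluorescence in the linear range.
5. Calculate supernatant/(supernatant + pellet), checking the sum against the total.

Intact yeast will pellet too, so improve lysis throughout if mEGFP extracts poorly. Once mEGFP extracts fully both ways and the aggregator resists detergent, rank by the detergent values. Suspect any variant released well only by sonication.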